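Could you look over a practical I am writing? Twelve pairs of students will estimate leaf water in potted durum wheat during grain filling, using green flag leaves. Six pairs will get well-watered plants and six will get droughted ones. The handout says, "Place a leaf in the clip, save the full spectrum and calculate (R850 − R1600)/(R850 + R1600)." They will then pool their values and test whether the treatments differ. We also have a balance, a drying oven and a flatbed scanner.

Your handout never says which face of the leaf goes towards the probe. In these leaves the lower face reads wetter on your index, perhaps because the faces differ in structure or composition. It reflects less near 1600 nm and, in well-watered plants, more in the near-infrared. Since each pair handles just one treatment, their clipping habits could exaggerate or hide the drought effect. I would run the session like this.

1. Show everyone how to identify the upper face while the leaf is on the plant, and have them mark it near the base.

2. Require the upper face for the main comparison, and add a face column to the class spreadsheet. This is the most important change. Keep your index, which is very sensitive to water regime.

3. Have the class scan both faces of about 20 leaves per treatment, keeping the two sets separate. Warn them that the upper face is darker in the strong water bands near 1400 and 1900 nm, so those bands will not tell them which face gives the higher index.

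4. Supply a script that fits the PROSPECT 5 leaf model to each spectrum and returns equivalent water thickness, an estimate of water per unit area. In this material it separates water regimes with no detectable difference between faces.

5. For both measures, have students divide the mean paired difference between faces by the difference between treatments. A meaningful fraction rules out mixing faces on that measure.

6. Have them weigh a subset fresh, measure its area, dry it to constant mass and calculate (fresh mass − dry mass)/area. This tests the model's accuracy, which agreement between faces cannot do.

Base the class test on the upper-face index. If some pairs forget to record the face, use equivalent water thickness for any comparison that includes their scans.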